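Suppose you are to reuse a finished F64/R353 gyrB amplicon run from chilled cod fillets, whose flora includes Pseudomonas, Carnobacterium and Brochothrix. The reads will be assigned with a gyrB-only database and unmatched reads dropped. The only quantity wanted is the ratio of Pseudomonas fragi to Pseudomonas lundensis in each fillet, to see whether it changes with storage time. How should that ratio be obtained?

Reads from these primers come from gyrB and, in Firmicutes, also from the similar gene parE. Dropping parE cuts Carnobacterium and Brochothrix counts severalfold, so a whole-community profile would call for assignment against both genes. Here, however, both species of interest are Proteobacteria and yield only gyrB. Let their counts be A and B, and the retained total be T. Losing Firmicutes reads changes T alone, and

(A / T) / (B / T) = A / B.

Keep the gyrB-only database and divide the P. fragi count by the P. lundensis count for each fillet.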